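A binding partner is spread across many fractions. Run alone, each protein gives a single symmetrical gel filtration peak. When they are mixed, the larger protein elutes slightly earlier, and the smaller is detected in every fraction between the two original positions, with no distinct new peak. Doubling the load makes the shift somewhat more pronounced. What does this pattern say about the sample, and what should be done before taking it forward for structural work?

The proteins most likely form a weak, rapidly exchanging complex that dissociates during the run. The column dilutes the sample and continually separates released partner from the larger protein, producing the trail. A greater shift at higher load fits this, and suggests that the concentrations on the column are near or below the Kd. Any pooled peak will therefore be only partly occupied.

Nonspecific electrostatic association can look similar, so check that a binding-site mutant or known competitor abolishes the shift. Also run each protein alone at the doubled load to exclude self-association or overloading.

Before structural work, I would do the following:

- Measure the Kd and stoichiometry. ITC with about 30 to 50 µM protein in the cell and ten times that in the syringe is a reasonable start, using identical buffer. Thermophoresis needs less material but mainly gives affinity.
- Screen for tighter binding. Try 50, 100 and 150 mM salt, a few pH values, 4 °C and any relevant cofactor, using a small analytical column as the readout. If the partners bind through oppositely charged patches, even 50 mM may screen the attraction, so also dialyze both into 20 mM HEPES, pH 7.2, 5 mM NaCl and, if they stay soluble, run in that. Judge by co-elution on a gel, since a free basic partner may simply stick to the resin. Low salt also favors nonspecific binding, so repeat the mutant control by thermophoresis in that buffer.
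- Assemble the final sample by mixing separately purified proteins, without another gel filtration step. Aim for a free partner concentration around ten times the Kd, which gives about 90% occupancy. For a 1:1 complex with a Kd of 10 µM, 10 µM of the larger protein needs roughly 100 µM partner.

For crystallography, concentrations are often high enough that a 1.2- to 2-fold excess works, but check washed crystals for both proteins. For cryo-EM, use a larger excess, as far as the background allows. If the complex still falls apart, try mild crosslinking with 0.5 to 1 mM BS3 in amine-free buffer, or GraFix, then repurify. For SAXS, include the smaller protein in the running buffer.

If none of this works, consider longer constructs that restore missing contacts, or join the partners with a flexible linker. Concentrate the proteins before mixing, since free partner may pass through the concentrator membrane.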